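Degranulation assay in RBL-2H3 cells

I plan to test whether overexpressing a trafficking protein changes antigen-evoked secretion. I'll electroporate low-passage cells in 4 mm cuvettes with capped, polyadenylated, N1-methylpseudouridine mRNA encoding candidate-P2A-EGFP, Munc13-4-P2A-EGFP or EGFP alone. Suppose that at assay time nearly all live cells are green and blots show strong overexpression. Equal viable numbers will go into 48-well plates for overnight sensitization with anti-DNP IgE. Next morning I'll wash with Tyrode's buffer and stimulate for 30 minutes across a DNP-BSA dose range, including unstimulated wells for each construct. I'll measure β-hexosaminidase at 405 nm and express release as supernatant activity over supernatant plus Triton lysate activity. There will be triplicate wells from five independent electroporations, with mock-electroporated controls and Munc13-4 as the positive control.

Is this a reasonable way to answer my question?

Electroporation and foreign RNA can both disturb mast cells, so I start with whether delivery itself could change secretion. Capped, modified mRNA should provoke little innate sensing, the cells recover overnight, and equal viable numbers are plated. The mock and EGFP controls then separate the pulse from the burden of expression. Transient expression could fade, or untransfected cells could dilute an effect in a bulk assay, but nearly uniform fluorescence and strong overexpression at assay time answer both worries.

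I next consider the P2A design. It leaves a short peptide on the upstream protein, which would matter for one needing a free C terminus, such as a CaaX-prenylated GTPase. Nothing stated puts this candidate in that class, so I have no specific reason to redesign it. Substantial unseparated fusion protein would show on the blots. Munc13-4, expressed in the same format, also tests whether these cells can reveal enhanced secretion, and the antigen range guards against an effect being hidden at maximal stimulation.

A trafficking protein might change how much β-hexosaminidase the cells store, or make them leak it without antigen. Dividing by supernatant plus lysate activity accounts for differences in total content, and those same measurements would expose a markedly depleted store. Unstimulated wells for each construct distinguish basal leakage from evoked release. EGFP should contribute negligible absorbance at 405 nm compared with the enzyme's colored product, and washing into Tyrode's buffer removes serum enzyme and phenol red. The candidate could also alter surface IgE receptor levels instead of granule fusion. That would still be a change in antigen-evoked secretion, so it bears on the eventual mechanism without undermining the question being asked.

I think the risk of a misleading answer is low, and I would go ahead as planned. I am fairly confident that this design will show whether overexpressing the candidate changes antigen-evoked release in these cells, with the Munc13-4 response indicating how much weight a negative result deserves.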